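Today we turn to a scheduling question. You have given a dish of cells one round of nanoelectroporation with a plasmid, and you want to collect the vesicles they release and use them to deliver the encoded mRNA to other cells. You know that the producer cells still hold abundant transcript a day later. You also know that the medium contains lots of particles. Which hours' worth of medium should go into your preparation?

Many of you will suggest waiting, because the message must be made, packaged and exported. But vesicle mRNA can peak at about eight hours, just when cellular mRNA does. Particle release peaks later, around twelve. The cargo falls away quickly while the cells go on expressing and secreting. If you discard the early medium, you lose well-loaded vesicles, and if you collect for too long, you dilute them.

Here is how to find your window. First, set up two controls, untreated cells and cells porated with buffer alone. The pulse itself boosts release, so extra particles do not prove loading.

Second, starting at poration, take off and replace the medium every four hours until hour 32. Keep each sample separate. Those early samples matter most.

Third, isolate the small vesicles by size exclusion and count them. Call each interval's total N.

Fourth, extract their RNA, treat it with DNase and measure copies against a synthetic mRNA standard curve. Call that total M, so loading is M divided by N. If an early peak makes you suspect leftover plasmid, test it by omitting reverse transcriptase.

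Fifth, for every possible stopping time, add up M to get your yield. Divide by the summed N to get your pooled loading. Stop where further intervals bring many particles and few copies. Start by considering zero to sixteen hours, and try ending at eight to twelve if loading matters more than yield.

Finally, confirm that your pool holds full-length mRNA and makes protein in recipient cells.

Why does loading fade? Poration suppresses mTORC1 and activates autophagy, which appears to favor loading. Recovery may end that, although the link is unproven. You could test it by following phospho-S6 and LC3-II over the same hours. The timings also have a narrow evidence base, so measure again whenever you change the cells, cargo or pulse.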